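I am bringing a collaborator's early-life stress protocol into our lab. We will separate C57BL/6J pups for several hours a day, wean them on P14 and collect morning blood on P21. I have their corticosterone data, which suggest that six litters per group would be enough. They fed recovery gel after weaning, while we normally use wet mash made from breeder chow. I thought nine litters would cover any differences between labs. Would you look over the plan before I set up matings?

Settle the food before you set up matings, because it can decide whether there is any rise to detect. Pups on low-protein, vitamin-free gel alone tend to be underweight with high corticosterone, while pups on moistened chow stay close to normally reared controls. Malnutrition may account for part of your collaborator's effect, and three extra litters cannot recover an effect that has disappeared.

1. Decide what you want to model. For separation with adequate nutrition, keep the mash, expect little or no resting rise, and consider behavior or stress reactivity as the primary outcome. For elevated corticosterone, gel alone has better support, but call the model combined separation and nutritional stress. Offering both foods weakens the effect.

2. To replicate, obtain their product name, composition sheet, amount, feeding window and rules on chow access. Some gels are nutritionally complete, and products get reformulated. A usual regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

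3. Agree with your veterinarian on humane endpoints that include failure to grow. Never swap chow for recovery gel to help growth, and log rescue chow as a treatment change.

4. Pilot normally reared controls against separated pups on each candidate diet, with several litters apiece.

5. Calculate litters per group as 16 × (SD/difference)², using the standard deviation of litter means. This gives about 80% power at two-sided α = 0.05. If the difference is near zero, reconsider the diet or outcome.

6. Add unseparated pups weaned early onto the same food if you want to attribute anything to daily separation.

7. Plot corticosterone against weight within each diet and sex. A rise confined to light pups suggests a nutritional contribution without proving it. Normal values on mash do not mean that the procedure failed.

The diet evidence is limited to one strain at P21 and identifies no particular nutrient, so let your pilot guide the final design.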